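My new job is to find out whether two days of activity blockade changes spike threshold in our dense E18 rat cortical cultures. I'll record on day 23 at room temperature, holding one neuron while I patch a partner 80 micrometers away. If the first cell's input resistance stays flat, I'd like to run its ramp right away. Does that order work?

No, I need a gap. Approaching and indenting the partner under pressure mechanically triggers a calcium plateau in about a third of nearby neurons, and their thresholds drop around 2 mV for a short while. My held cell could be one of them, which would muddy the treatment comparison. Flat input resistance won't tell me, because it looks stable in disturbed cells too. Waiting lets threshold come back to about baseline. In treated and control dishes alike, I'll restart a timer at every seal and run the ramp at 10 minutes.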